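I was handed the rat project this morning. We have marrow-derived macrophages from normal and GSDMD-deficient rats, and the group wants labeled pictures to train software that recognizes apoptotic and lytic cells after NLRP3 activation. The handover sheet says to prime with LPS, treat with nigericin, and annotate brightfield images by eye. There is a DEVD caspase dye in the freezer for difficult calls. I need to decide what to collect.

My labels will depend on shape, so I must first ask whether the stimulus changes shape by itself. In mouse macrophages without GSDMD, nigericin can produce a swollen, necrotic appearance during apoptotic caspase activation. Osmotic stress is the suspected reason. I could end up teaching the software that apoptosis is lysis.

I'll therefore plan around 5 mM ATP. Reports are mixed, and mine are rat cells, so I'll first try both stimuli and see which gives shapes that agree with cleaved caspase-3 and caspase-8 blots.

Can the dye settle difficult calls? A snapshot can't, because pyroptosis lights it up too. I need propidium iodide alongside it, a baseline, and frames every few minutes from stimulation until after two hours. For each cell, I'll take propidium iodide onset minus DEVD onset, letting normal cells define a tie.

Shrunken, fragmented cells with a clear DEVD lead get the apoptotic label. Swollen cells with a tie get the lytic label. Conflicting cells stay ambiguous. I'll also film ATP with NLRP3 inhibited, so temporary blebs don't get labeled as deaths.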